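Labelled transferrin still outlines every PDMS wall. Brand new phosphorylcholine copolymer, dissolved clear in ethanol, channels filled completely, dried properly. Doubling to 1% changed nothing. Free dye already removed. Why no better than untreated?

My best bet is the ethanol. Phosphorylcholine copolymers such as Lipidure-CM5206 applied from ethanol alone can leave PDMS about as sticky as untreated. Ethanol barely swells PDMS, so the film is probably poorly anchored however much you add, whereas chloroform swells it and likely traps the chains as it shrinks back.

Coat bonded chips with 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform, about 71 mg in 1 mL plus 9 mL. Use glass and PTFE in a fume hood, avoiding polystyrene and acrylic. Fill briefly and empty, checking a spare for distortion or delamination first. Dry thoroughly, say overnight and then under vacuum, since residual chloroform harms cells.

Hydrate the coating too, as it needs time in water to bring the protein-repelling groups to the surface. Fill the dried channels with water or PBS, leave them for several hours or ideally overnight, and introduce the protein without letting air through.

If your device can't take chloroform, plasma treat just before coating, apply 0.5% in ethanol for a few minutes, clear the excess, dry and repeat, then hydrate. Uncured oligomers can also undermine or cover the film, so cure thoroughly and consider solvent extraction before bonding. Check the supplier's instructions too, as reactive grades need a heat or UV cure.

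Another possibility is that the transferrin itself is sticky. Heavy labelling with a hydrophobic dye and aggregation both survive free dye removal. Spin it at about 15,000 g for ten minutes, and favour a hydrophilic label such as Alexa Fluor 488 at one or two dyes per protein.

The benefit of chloroform may vary with polymer grade and protein, so compare a bare channel, your current coating, and overnight-soaked coatings from ethanol, ethanol after plasma, and ethanol/chloroform. Incubate with transferrin for 30 minutes, rinse equally and image at fixed, unsaturated settings. Include a buffer-only channel, since edges can look bright without protein. Improvement with soaking alone implicates hydration, while improvement only with chloroform or plasma implicates adhesion. If all stay bright but repel a different labelled protein, replace the conjugate. Judge by intensity, because even good coatings can leave a faint outline with autoscaling.

If it still fails, use 0.1 mg/mL PLL-g-PEG straight after plasma, or 1% Pluronic F-127 on native PDMS, each for an hour. Adding 0.1% BSA also helps if your assay allows it.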